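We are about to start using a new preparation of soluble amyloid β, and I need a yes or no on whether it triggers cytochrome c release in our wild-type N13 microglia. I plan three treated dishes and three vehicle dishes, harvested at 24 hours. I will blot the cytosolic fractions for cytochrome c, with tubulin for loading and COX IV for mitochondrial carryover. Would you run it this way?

Yes, the cytosolic blot suits your question. It becomes misleading when used to rank wild-type N13 cells against their P2X7-low variant, since the wild type loses more cytochrome c from its mitochondria while showing slightly less in its cytosol. You are asking only whether release occurs in a single line. Any protein that escapes the cells, whether by export or leakage, would shrink the rise you see and could not create one. Amyloid-induced release does show up in wild-type N13 cytosol.

Harvest treated and vehicle dishes together and fractionate them identically, gently enough to keep the mitochondria intact. Load equal cell equivalents on one gel. Confirm that COX IV is absent from the cytosolic lanes, with a little whole-cell lysate alongside to show that the antibody works. Then normalise cytochrome c to tubulin and compare treated with vehicle across your replicates.

A flat signal would not exclude release, so it would be no reason by itself to discard the preparation. If you get a clear rise in clean cytosol, record a yes and start using it.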